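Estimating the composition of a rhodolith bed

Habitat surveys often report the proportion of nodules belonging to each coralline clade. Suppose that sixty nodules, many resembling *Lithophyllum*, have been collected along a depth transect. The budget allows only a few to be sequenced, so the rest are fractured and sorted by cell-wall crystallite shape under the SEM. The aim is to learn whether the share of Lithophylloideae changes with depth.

The proportions depend on which tissue is scored. In *Lithophyllum*, perithallial and most epithallial walls can look granular, so sorting by them risks undercounting the clade. Before tallying a nodule, find its hypothallus, at the base or overgrowing an old conceptacle, and inspect several cells for regular, face-on rhomboids in the outermost wall. Count nodules with only irregular grains and no hypothallus as undetermined. Because laboratories report inconsistent results, and other clades might share these plates, validate the sorting against the same tissue in the sequenced nodules.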